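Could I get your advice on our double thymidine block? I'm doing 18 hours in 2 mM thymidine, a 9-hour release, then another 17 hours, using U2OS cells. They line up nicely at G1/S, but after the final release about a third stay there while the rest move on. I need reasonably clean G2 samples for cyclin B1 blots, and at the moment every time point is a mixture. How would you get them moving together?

My best bet is incomplete thymidine washout, followed by replication stress from the long blocks. I'd change the release first.

1. Wash three times with warm PBS or medium, leave the cells in warm complete medium for ten minutes, then change it again. Add 24 µM deoxycytidine at both releases to restore the depleted dCTP pool.
2. Shorten both blocks to about 16 hours, since prolonged stalling impairs restart.
3. Seed at 20 to 25% confluence, because crowded cells can sit in G1 and look like a G1/S arrest.

To tell these apart, pulse with EdU for 30 minutes, two hours after release. Weak incorporation suggests residual thymidine or slow recovery. EdU-negative cells with high γH2AX suggest damage, while those with low γH2AX and no cyclin A probably never left G1. Sample hourly from 6 to 11 hours to find the G2 peak.

If a third still lag, try a single 20-hour block, release for four hours, then add 9 µM RO-3306 for 10 to 12 hours. This CDK1 inhibitor holds cells in G2 while slower ones catch up, although cyclin B1 can accumulate above normal G2 levels.

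Either way, shake off rounded cells before lysis and blot for phospho-histone H3 S10, since mitotic cells will inflate your cyclin B1 signal.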